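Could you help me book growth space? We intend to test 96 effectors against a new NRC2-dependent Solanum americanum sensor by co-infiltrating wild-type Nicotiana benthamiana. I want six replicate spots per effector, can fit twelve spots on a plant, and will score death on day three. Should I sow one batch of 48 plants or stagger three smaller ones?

Either schedule rests every measurement on one untested partnership between an introduced protein and its host's machinery. Such a pairing can be active without any trigger, and replication cannot average away an error shared by every sample.

Here the sensor might set off N. benthamiana's own NRC helpers with no effector. You would spend 48 plants on uniformly dead spots, and repeating with a weaker promoter might fare no better.

Book a small pilot first, expressing the sensor alone in wild type and nrc2/3/4 knockouts. If only wild type dies, allow another round to find an S. americanum NRC, trying NRC2 first, that stays quiet with your sensor in the knockout and works with a known sensor and effector. Then stagger your three batches, adding plants for controls, but sow knockouts and put sensor, effector and that helper in every test spot.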